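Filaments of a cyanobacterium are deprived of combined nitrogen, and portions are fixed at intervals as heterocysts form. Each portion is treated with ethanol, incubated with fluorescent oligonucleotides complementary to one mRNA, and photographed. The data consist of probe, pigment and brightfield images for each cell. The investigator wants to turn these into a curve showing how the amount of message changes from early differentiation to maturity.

A curve drawn straight from brightness could show expression ending at one day, or stopping and restarting, when the message was there throughout. To see why, write the reading approximately as

I = c × A × M + B.

Here M is the amount of mRNA, A is the fraction accessible to probes, c is a detection factor, and B is background.

**First, make c large and consistent.** Cover an abundant transcript, preferably of 1,000 bases or more, with 40–48 TAMRA probes, each 20 nucleotides long. Illuminate at 561 nm, reading I at 565–580 nm and pigment P at 660–700 nm.

**Second, remove B.** Unprobed vegetative cells give k = I/P, so probed vegetative cells have corrected signal I − kP. In heterocysts, k changes unpredictably during development. Their background must come from unprobed heterocysts of equal stage, making the result semiquantitative. Verify that the remainder is specific using a deletion of the probed region, because downstream insertions can preserve the target.

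**Third, allow A to fall and rise.** Follow formaldehyde fixation with 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and another hour at room temperature. In Anabaena, expect detection up to about 20 hours, a blank near 24, and renewed detection near 48. Probably the envelope seals and later leaks. When A is near zero, I is near B whatever M may be, so a blank cannot justify stopping. Sample at 8–20, 24 and 48 hours, with exploratory points to locate recovery.

**Fourth, determine stage separately.** If A can recover, labeling does not imply youth. Recognize proheterocysts by diminished pigment and mature cells by an additional thick envelope. Calculate labeled cells divided by total cells for each stage and time.

**Finally, separate A from M.** A ribosomal RNA probe tests A, while an independent RNA assay tests M.

The change in A is an inference from one strain and protocol. Remap it under other conditions, and allow that only some aging cells may recover.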